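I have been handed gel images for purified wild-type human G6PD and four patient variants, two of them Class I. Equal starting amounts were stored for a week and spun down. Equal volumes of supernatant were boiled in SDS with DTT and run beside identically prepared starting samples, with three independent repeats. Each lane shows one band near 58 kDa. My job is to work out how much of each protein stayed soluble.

Could a strong band mean something misleading here? With G6PD, that worry applies when samples enter an SDS gel unboiled and without SDS or reductant. Active enzyme then runs about 70% as monomer, while severe variants with impaired structural NADP+ binding linger as a slow, faulty dimer. I would then measure each dimer band's share of the lane and treat extra slow dimer as damage. Since labs disagree on that pattern, I would also check it by activity.

These samples, however, were boiled with SDS and DTT. That takes normal and distorted dimers apart alike, and the single band agrees. Intensity simply reports the amount of protein, so routine densitometry will do.

I will confirm that the signals are in the linear range, box each band and subtract background. Percent soluble is 100 times the stored supernatant signal divided by its starting signal. Then I will compare the variants with wild type across repeats by one-way ANOVA and Dunnett's test, and report the values as soluble recovery.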